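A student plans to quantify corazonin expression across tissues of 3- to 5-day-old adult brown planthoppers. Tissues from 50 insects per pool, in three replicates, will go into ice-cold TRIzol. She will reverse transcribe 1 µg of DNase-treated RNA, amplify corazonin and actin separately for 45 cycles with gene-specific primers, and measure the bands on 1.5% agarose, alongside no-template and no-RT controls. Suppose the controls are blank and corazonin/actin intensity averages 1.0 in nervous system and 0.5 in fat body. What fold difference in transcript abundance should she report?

I first want to know whether the bands still reflect starting template after 45 cycles. A typical 25 µl reaction holds roughly 5 to 10 pmol of each primer, and amplification stalls at around 10^11 to 10^12 product molecules as reagents dwindle and products reanneal. If she uses a twentieth of her cDNA, I would guess at roughly a million actin copies, which reach that ceiling in about 20 to 25 cycles. Ten thousand corazonin copies, multiplying 1.9-fold per cycle, get there by about cycle 29, and even a hundred copies arrive by about cycle 36.

So both reactions have very probably plateaued well before she stops. Actin can no longer correct for input, and tissues differing a thousandfold in corazonin could give similar bands. The half-strength fat body band might reflect a different plateau yield, or a tiny amount of template only just catching up. Since corazonin is made mainly by a few neurons, a scrap of nervous tissue among 50 dissections could supply that template. Blank controls argue against reagent contamination and genomic DNA, but reveal neither saturation nor tissue carryover.

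Could the primers themselves be missing a transcript variant or amplifying something else? The same pair is used in every tissue, so its efficiency should be broadly shared, and I have no particular reason to suspect tissue-specific variants. Sequencing a single band of the right size would settle its identity. That concern is small beside the plateau.

She should report no fold difference from these data, and in particular not twofold. She can say that corazonin transcript was detected in both preparations, and the true nervous system enrichment is probably much greater. To measure it, she should run qPCR on the same cDNA with efficiency curves and validated reference genes, or choose cycle numbers separately for each gene that a dilution series shows to be in the exponential range.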